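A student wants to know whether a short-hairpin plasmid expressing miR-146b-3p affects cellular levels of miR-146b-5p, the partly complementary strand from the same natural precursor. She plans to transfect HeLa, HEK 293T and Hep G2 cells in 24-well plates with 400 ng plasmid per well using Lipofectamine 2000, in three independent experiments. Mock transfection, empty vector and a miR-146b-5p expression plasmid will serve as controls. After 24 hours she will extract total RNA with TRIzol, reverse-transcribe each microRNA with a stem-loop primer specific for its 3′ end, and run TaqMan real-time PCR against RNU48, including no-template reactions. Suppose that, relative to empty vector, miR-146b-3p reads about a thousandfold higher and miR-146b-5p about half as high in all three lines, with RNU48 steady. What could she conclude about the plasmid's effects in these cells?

The assay responds to miR-146b-5p that a stem-loop primer can reach, which need not be all that is present. TRIzol strips away Argonaute, leaving the two strands free to pair during precipitation, storage or reaction setup. The primer binds only about six terminal bases at low temperature, so it competes poorly with a duplex.

Pairing would need to hide only half the target, a shift of one PCR cycle. The strands are imperfectly complementary, but they form a natural stem, and a thousandfold rise probably puts 3p in large excess. If cellular 5p were unchanged, masking could therefore give this very result in all three lines, with RNU48 steady and every control behaving. Real depletion is possible, but halving a typically stable microRNA within 24 hours would require substantial turnover in the transfected cells.

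She can conclude that the plasmid strongly raises the 3p signal, but not that it lowers cellular 5p. Assay interference is a strong candidate, and a test is needed. She should add synthetic 3p, at the measured excess, to empty-vector TRIzol lysate and process it identically. A similar fall would show that masking suffices. An unchanged reading would support real depletion, best confirmed by denaturing northern blot if abundance permits.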